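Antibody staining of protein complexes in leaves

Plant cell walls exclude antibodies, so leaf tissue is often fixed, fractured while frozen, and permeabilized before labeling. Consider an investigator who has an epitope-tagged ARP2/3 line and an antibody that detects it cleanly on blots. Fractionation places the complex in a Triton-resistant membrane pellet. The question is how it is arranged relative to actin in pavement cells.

Most people would begin with an aldehyde fixative and Triton, then try saponin if the signal were weak. Yet aldehydes may leave ARP2/3 loose enough to be rinsed away, whatever fractionation suggests, and a gentler detergent is not known to prevent this. The remedy that has worked is to tether the complex with MBS, an amine-to-thiol crosslinker, starting before the aldehydes and continuing alongside them. Low concentrations of Triton can then be kept.

The fixation buffer, PEM, contains 100 mM PIPES, 10 mM EGTA and 4 mM MgCl₂ at pH 6.9. MBS is added at the moment of use from a stock in dry DMSO. Tris, glycine and thiols react with it and must be absent. Incubations are at room temperature unless stated.

1. Tissue is first crosslinked for 20 minutes with 400 µM MBS and 0.05% Triton in PEM. Aldehydes are withheld at this stage.
2. It is fixed for an hour with 2% fresh formaldehyde, 0.5% glutaraldehyde, 200 µM MBS and 0.05% Triton in PEM.
3. Fixative is removed with two 10-minute changes of 0.05% Triton in PEM.
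4. Blotted tissue is frozen between slides in liquid nitrogen and fractured between chilled blocks.
5. Fragments are rocked for an hour in 0.1% Triton in PBS.
6. They receive two five-minute changes of PBS containing 50 mM glycine and 0.05% Triton.
7. Antibodies to the tag and actin are applied in the same solution overnight at 4°C, before routine secondary labeling.

How much protein is lost without MBS is unknown. A first run should therefore include tissue lacking MBS and tissue lacking the tag, all imaged alike. A wholly blank cell was probably never opened, while one showing only actin points to inadequate anchoring. The method suits vacuolated pavement cells and should not be relied on for cells with dense cytoplasm.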